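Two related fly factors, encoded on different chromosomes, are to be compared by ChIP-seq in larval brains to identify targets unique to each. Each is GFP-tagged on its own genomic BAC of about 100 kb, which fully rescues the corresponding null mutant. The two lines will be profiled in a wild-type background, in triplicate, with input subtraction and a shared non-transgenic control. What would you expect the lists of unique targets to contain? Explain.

Model answer: One might fear that GFP disables the factors, but full rescue shows that both tagged proteins work.

More important is that each line has a surplus of a different piece of the material being scored. If a measure rises with such a background trait, each group seems distinctive wherever its background is high. Thus healthy African green monkeys look diseased by a macaque threshold for bacterial material in the gut wall, possibly because they retain more of it, although their lining is intact.

Here the background trait is DNA dosage. Each BAC's reads align to its own source, where extra copies probably magnify small differences between ChIP and input. Neither the control nor the other line shares that surplus. Alongside real targets, each list may therefore contain a block of the factor's neighbouring genes, exaggerating how far the two factors have diverged.

Because suspect peaks can occupy a BAC's entire source interval despite input and untagged controls, each line's calls within its clone should be excluded before genes are assigned. Each factor's motif should then be derived from its remaining peaks. An excluded peak is restored only on independent evidence, such as a strong match near a distinct summit. All others are reported as unresolved and left out of the unique targets, even if present in all three replicates.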